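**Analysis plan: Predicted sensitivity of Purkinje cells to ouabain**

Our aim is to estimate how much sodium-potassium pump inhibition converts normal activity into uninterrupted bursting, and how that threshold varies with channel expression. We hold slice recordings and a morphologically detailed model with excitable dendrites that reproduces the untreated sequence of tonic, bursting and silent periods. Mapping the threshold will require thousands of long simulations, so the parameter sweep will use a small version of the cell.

**Rationale.** Simply collapsing the arbor draws the dendritic spike generator toward the soma. This can eliminate tonic firing before any drug is simulated, making the threshold unreliable. Neither area correction nor additional load replaces the lost separation, so we will restore it explicitly.

**Construction.** The soma will be retained. Branches of radius rᵢ and length lᵢ will be pooled into three serial cylinders, each of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. A linking cylinder with the dendrites' conductances and passive properties will join them to the soma, beginning at 400 µm in length and 3 µm in diameter. The link and adjacent cylinder will take smooth-dendrite capacitance, and the distal pair will take spiny-dendrite capacitance.

**Scaling.** We define C as full dendritic area divided by the area of these four cylinders. Their capacitance, calcium shell depth, and channel, pump and exchanger densities will be multiplied by C.

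**Primary calibration.** Link dimensions will be fitted at our axial resistivity against every untreated firing mode, with C recomputed for each candidate. Immediate bursting will prompt lengthening. Failure to burst will prompt a search in both directions, because excess length can remove bursts, as can insufficient length in neocortical pyramidal models.

**Secondary calibration.** The extracellular potassium accumulation coefficient will start at its original value divided by C and be adjusted to match tonic duration. It is excluded from upward scaling because faster accumulation ends tonic firing sooner.

**Acceptance criteria.** Somatic and dendritic voltages must agree with the detailed model, with calcium spikes absent from tonic periods and occurring once per burst. Graded pump inhibition must produce continuous bursting followed by depolarization block in both.

**Limitations.** The approach has only qualitative support from one manually tuned model. We will therefore confirm selected thresholds in the detailed cell. The link has no anatomical counterpart, and any extension to synaptic input will require separate validation.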